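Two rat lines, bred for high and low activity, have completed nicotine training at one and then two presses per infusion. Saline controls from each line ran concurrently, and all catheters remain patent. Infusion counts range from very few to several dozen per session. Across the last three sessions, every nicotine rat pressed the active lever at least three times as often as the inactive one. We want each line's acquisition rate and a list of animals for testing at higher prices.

Infusions roughly equal active presses divided by the ratio, regardless of inactive presses. Cheap drug therefore permits high intake without preference. It follows that eventual acquirers comprise early acquirers plus high-intake nondiscriminators that become selective during escalation. Dropping that second group can exaggerate a line difference.

Here every rat already exceeds 2:1, so the second group is empty. Classify now, as usual. Count and advance rats whose mean infusions exceed their line's upper 95% saline confidence limit, mean + t × SD/√n, using n controls and n − 1 degrees of freedom.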